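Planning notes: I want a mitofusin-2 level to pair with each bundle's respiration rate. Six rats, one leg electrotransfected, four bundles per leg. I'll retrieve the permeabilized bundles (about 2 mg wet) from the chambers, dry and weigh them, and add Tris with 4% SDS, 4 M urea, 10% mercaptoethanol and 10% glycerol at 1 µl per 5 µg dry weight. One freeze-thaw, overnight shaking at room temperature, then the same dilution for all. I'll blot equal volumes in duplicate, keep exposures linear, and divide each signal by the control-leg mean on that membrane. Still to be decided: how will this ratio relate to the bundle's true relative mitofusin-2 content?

The first place you could lose mitofusin-2 is during permeabilization and respirometry, when soluble proteins wash out. However, it is anchored in the outer mitochondrial membrane, which standard saponin treatment largely spares, so it should stay with the bundle. Drying removes none of it.

Next, it could remain in undissolved material. Your bundles should weigh roughly 0.4 to 0.5 mg dry and receive 80 to 100 µl of buffer, giving about eight times as much SDS as tissue by mass. With urea, reductant and overnight shaking, that should extract the protein well, leaving mainly connective tissue. Room temperature also limits urea carbamylation. Recovery would have to differ appreciably between bundles to distort the ratio, and I see little reason for that.

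Finally, dried respiration medium contributes weight and therefore increases the buffer you add. A microlitre of a sucrose-rich medium leaves roughly 0.05 to 0.1 mg, which is noticeable here. With consistent handling, most of that dilution cancels against the controls, leaving modest scatter. A brief water rinse and consistent blotting before drying will reduce it.

Your ratio should therefore track true relative mitofusin-2 content per unit dry mass approximately one to one, so a bundle with twice the control mean should read about two, within weighing and blotting error. Scaling buffer to weight already corrects for bundle size, and dividing by the control mean removes the membrane's common signal factor. Patchy transfection will give real differences between bundles, which your pairing captures. Compare the ratio with respiration expressed per dry weight.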